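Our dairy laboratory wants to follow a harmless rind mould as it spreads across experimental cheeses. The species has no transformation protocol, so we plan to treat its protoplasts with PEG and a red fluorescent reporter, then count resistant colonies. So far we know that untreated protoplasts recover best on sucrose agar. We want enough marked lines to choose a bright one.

Pick the buffer sugar by counting transformants. Each colony requires both DNA delivery and regrowth, so yield is proportional to their probabilities multiplied together. Recovery on sucrose says nothing about delivery, which the wrong sugar can almost abolish.

Fix the agar, DNA dose and protoplast number, and differences in yield will then reflect the treatment. Test 200 g/L sucrose, sorbitol and mannitol, each with 20%, 40% and 60% PEG4000, in three tubes apiece. Match the sugar between buffer and PEG, warming mannitol to dissolve it. Any of the three could win.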